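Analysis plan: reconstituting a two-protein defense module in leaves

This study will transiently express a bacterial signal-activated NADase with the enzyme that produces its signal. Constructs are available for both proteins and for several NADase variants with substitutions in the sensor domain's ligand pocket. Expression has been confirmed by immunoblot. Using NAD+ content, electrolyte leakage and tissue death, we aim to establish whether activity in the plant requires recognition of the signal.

Every pocket variant will be treated as a possible gain-of-function allele until it has been compared with unstimulated wild type in this host. A sensor domain can also suppress its enzyme, so a substitution intended to prevent binding may cause depletion and death. Using such a variant as a negative control would wrongly suggest that the signal is irrelevant.

1. The primary comparison will contain no producer. Each variant will be expressed in eds1 leaves alongside wild type, a catalytically dead enzyme, empty vector and a constitutive NADase.

2. The panel will then be repeated with an active producer and with its catalytic-glutamate mutant.

3. Agrobacterium will start at OD600 0.4 per construct, balanced to 0.8 with empty vector. Toxic producers will be diluted, below 0.01 if needed, until they neither deplete NAD+ nor kill alone.

4. NAD+ and protein will be sampled at about 40 hours, leakage from day three, and death on days five to six. Classification will rest on NAD+, since green tissue can be partly depleted.

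5. At comparable protein levels, a variant that depletes more than wild type without a producer will be classed as autoactive. It will be classed as simply signal-blind only if basal activity is not raised and the active producer adds nothing. Variants near the assay floor will be retested at lower expression before responsiveness is judged.

6. Autoactive variants will also receive the catalytic mutation, which should eliminate both depletion and death. Any replacement pocket variant will undergo the full procedure.

7. Signal dependence will be judged from wild type with active versus dead producer. The dead NADase will be the negative control for enzyme activity.

The precedent for autoactivity is narrow, covering one ThsA in one plant species, so conclusions will apply only to our enzyme and host. Assaying purified protein with and without leaf extract may help distinguish lost autoinhibition from heightened sensitivity to plant metabolites.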